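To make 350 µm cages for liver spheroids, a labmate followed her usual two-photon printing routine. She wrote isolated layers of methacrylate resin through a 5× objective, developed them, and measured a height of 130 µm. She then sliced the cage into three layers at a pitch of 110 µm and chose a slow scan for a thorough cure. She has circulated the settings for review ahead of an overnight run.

The pitch needs testing first. A lone layer can suggest about five times the pitch a stack tolerates, so these cages could emerge shrunken, crooked or not at all despite their overlap. Neither her slow scan nor extra power can be counted on to prevent that. The gap is documented for only one system, so she should print 350 µm blocks at pitches of 10–110 µm, develop them and inspect their profiles. She should use the largest pitch that consistently gives intact, correctly sized blocks, then regain time with quicker scanning.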